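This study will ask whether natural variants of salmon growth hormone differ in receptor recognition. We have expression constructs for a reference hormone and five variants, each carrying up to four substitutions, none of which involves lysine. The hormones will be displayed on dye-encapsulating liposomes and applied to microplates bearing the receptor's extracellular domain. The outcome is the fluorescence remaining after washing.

The primary analysis will use only hormones anchored through a common terminal Avi-tag distant from the receptor-binding surfaces. Direct EDC/sulfo-NHS conjugates will be excluded, because substitutions outside lysines can extinguish their signal while the hormone remains functional, probably by affecting the amount and orientation coupled.

A preparation will qualify once BirA labeling is nearly complete by neutravidin gel shift and free biotin has been removed. All hormones will share one purified batch of streptavidin liposomes. Titrations will start around 1–4 nM hormone at 1 µM total lipid. Since excess protein can depress fluorescence, we will compare at a single molar loading that exceeds no hormone's peak.

For each hormone, we will subtract its own blocker-only reading and divide by the corrected reference value. This ratio will be reported as a relative binding signal that reflects avidity.

The coupling artifact has not been established for these hormones, so uncoupled protein will be tested by SPR whenever a variant appears deficient. Any blank from a direct conjugate will be recorded as undetectable conjugate binding, with no inference about affinity or folding.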